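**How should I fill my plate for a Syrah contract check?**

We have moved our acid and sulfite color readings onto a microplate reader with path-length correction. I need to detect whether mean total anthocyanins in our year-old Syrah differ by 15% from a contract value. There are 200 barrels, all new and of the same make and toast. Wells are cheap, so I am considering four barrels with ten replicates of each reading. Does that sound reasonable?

You will probably need either many more barrels or another assay. A plate reader still subtracts scaled sulfite-resistant color from total pigment color, and once about half the pigment is polymeric, the small remainder exaggerates modest differences. Matched barrels can then show a coefficient of variation (CV) of 30–50%, against roughly 3% for total phenols.

With m replicates, observed CV² = barrel CV² + assay CV²/m. Your extra wells shrink only the last term.

For a comparison with a fixed value at 80% power and 5% significance, use n = (2.8 × CV/d)². Assuming a CV of 37%, your 15% difference takes about 48 barrels.

I would first draw separate samples from several barrels and test each by both your current assay and the pH-differential assay, or HPLC if available. Those can give CVs of just 3–10%, although support is limited and the cause of the gap is unknown. If your pilot agrees, ask the buyer to restate the specification for that assay, since the values are not interchangeable. Size the check from your measured CV and report the interval you achieve.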